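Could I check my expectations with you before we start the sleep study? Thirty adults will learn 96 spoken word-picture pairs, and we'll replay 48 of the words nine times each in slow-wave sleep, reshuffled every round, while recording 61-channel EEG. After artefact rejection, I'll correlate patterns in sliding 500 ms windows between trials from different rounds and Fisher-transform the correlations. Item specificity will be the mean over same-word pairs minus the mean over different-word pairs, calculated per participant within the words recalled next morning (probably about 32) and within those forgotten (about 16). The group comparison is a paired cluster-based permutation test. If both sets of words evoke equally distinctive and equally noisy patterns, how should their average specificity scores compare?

What catches my eye is the imbalance in pair counts. Nine rounds give 36 same-word pairs per word, so before rejection you have about 1,152 for recalled words and 576 for forgotten ones, with far more different-word pairs in each set. Could that alone create a difference?

It would if your statistic depended on sample size, as a maximum or a phase-locking value does. But you're taking plain means, and averaging more correlations makes a mean more precise without shifting its expected value. Any small bias in an individual Fisher-transformed correlation depends on the data within the window, which are equivalent for both sets. Pairs that share trials aren't independent, but that also affects only precision.

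So the forgotten-word scores will be noisier, with a standard error roughly 1.4 times as large or a little more. That costs some power, but the paired test works on each participant's difference, which stays centred on zero. I'd expect the same average specificity for recalled and forgotten words, and I'd keep all the trials without subsampling.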